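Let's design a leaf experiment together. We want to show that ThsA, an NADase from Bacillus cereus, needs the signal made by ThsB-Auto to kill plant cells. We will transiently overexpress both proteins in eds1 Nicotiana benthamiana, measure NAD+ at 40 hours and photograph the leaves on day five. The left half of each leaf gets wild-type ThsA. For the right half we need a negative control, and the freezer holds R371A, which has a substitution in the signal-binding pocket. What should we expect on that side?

Expect dead tissue. In these leaves, R371A depletes more NAD+ than unstimulated wild type with no ThsB present, and it kills in about five days. With both halves dead, you would wrongly decide that the signal is irrelevant. A pocket mutant qualifies as a control only after you compare it with unstimulated wild type in your own host, and extra depletion disqualifies it. So leave R371A in the freezer. On the right half, infiltrate two patches: catalytically dead ThsA N112A with ThsB-Auto, and wild-type ThsA with inactive ThsB-Auto E85Q.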